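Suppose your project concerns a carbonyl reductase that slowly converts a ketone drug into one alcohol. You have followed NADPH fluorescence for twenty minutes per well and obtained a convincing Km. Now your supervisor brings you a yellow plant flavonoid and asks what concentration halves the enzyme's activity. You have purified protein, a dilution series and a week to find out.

A fluorescence rate is the difference between two slopes, the reaction's and the blank's, and it is trustworthy only when the first clearly exceeds the second. Your enzyme contributes little to begin with, and less once inhibited. If the flavonoid also dims NADPH, the blank may fall faster, and you will calculate negative activity despite your excellent Km. A separate calibration for each dose changes the size of that number but never its sign.

So count the alcohol molecules. Incubate just below Km across your doses, with solvent controls and enzyme-free blanks. Stop everything with cold acetonitrile at one time within the linear phase. Add an internal standard, then use chromatography with mass spectrometry, calibrated with authentic alcohol. Check that the blanks are empty. Express each yield as a percentage of the control and fit 100/[1 + ([I]/IC50)^h], where h describes steepness.

Support for this advice comes from a different enzyme and inhibitor, so test your own pair by taking both readouts from the same wells.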